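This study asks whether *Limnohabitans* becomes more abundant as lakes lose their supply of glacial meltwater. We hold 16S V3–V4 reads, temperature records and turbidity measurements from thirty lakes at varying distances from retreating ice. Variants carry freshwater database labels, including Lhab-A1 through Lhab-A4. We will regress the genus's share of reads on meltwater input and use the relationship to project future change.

The usual approach would sum all Lhab labels, but Lhab-A2 appears to include a *Polaromonas*-related lineage found mostly in snow, ice and arctic streams. Counting it could inflate *Limnohabitans* near glaciers and mask the trend. The frequency of such mislabelling is unknown, so we will establish identities before modelling.

We will combine our variants, references spanning each tribe, and near-complete sequences from cultured representatives of all neighbouring genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Crucially, everything will be degapped and jointly realigned in MAFFT, since the curated alignment may itself distort relationships.

Maximum likelihood and Bayesian trees, using a model selected from the data, will be compared between original and new alignments, at full and amplicon length. Where tribes split, variants will follow their own branch. Only those consistently supported within *Limnohabitans* after realignment will count, and Lhab-A2 variants must also match the R-BT065 and Rho-BAL47 targets wherever covered.

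Unstable variants and Lhab-A4 will remain Comamonadaceae with their tribe labels. We will fit the regression with and without them and report whether the projection changes.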